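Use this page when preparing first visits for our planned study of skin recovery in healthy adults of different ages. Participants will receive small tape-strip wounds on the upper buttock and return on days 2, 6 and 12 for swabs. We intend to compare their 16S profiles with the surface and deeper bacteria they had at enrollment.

1. Choose baseline and wound depths separately, because a fresh 15-strip wound can yield no bacterial DNA detectable by swab and qPCR.
2. Verify the counts below with our tape against swab, tape and extraction blanks, since labs' findings conflict. If reliable signal doesn't end at 10 strips, try the deepest reliable level and adjust the wounds.
3. Swab separate baseline patches at 0, 5 and 10 strips to obtain workable surface and deep references.
4. Make three 15-strip wounds on the opposite buttock. Swabbing can alter a patch, so use a new one at each visit.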